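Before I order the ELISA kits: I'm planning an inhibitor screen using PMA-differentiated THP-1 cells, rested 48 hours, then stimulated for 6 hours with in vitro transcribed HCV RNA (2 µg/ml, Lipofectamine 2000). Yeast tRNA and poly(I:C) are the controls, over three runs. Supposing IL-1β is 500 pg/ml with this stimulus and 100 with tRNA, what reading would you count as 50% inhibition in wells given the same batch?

I'd count 300 pg/ml as 50% inhibition. The tRNA wells give you a transfection baseline of 100, so the response available to inhibit is 500 minus 100, or 400 pg/ml. Half of that is 200, and adding the baseline back gives 300. Simply halving 500 to get 250 would actually represent 62.5% inhibition.

Could something carried over from the transcription, such as double-stranded by-products or a trace of endotoxin, be driving part of that 500? It could, and that would bear on a claim about which feature of HCV RNA the cells sense. But your inhibitor and vehicle wells get the same batch at the same dose, so whatever is in it is shared, and you are measuring inhibition of the response to that preparation. The threshold doesn't move.

For each of the three runs, I'd use that run's own controls: percent inhibition is 100 × (HCV RNA alone − inhibitor well) / (HCV RNA alone − tRNA). Poly(I:C) just confirms that the cells respond, and stays out of the calculation.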